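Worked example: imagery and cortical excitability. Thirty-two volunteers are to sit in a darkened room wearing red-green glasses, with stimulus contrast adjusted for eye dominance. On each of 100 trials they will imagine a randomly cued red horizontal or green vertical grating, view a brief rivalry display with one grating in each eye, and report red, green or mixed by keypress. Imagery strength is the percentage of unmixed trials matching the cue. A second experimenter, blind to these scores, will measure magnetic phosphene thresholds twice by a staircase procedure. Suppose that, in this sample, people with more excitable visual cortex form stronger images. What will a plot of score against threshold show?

A more excitable cortex needs a weaker magnetic pulse to produce a phosphene, so high excitability corresponds to a low threshold. Stronger imagery should raise the proportion of cue-matching trials above the chance level of 50%.

Counting noise could blur this relationship. With roughly 80 to 100 unmixed trials, each score has a standard error of about five percentage points, against a plausible between-person standard deviation of roughly 10 to 15. That weakens a correlation by only about a tenth. Typical scores of roughly 50 to 85% also leave room below the ceiling.

Participants might instead favour the cued answer out of bias or compliance. To reverse the trend, this would have to add some 10 to 20 points selectively in people with high thresholds. Nothing suggests such a link, particularly with thresholds measured blind and mixed percepts given their own response. A few points of unrelated bias would mainly add scatter, and mock rivalry trials could quantify it.

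The plot should therefore slope downward, showing a negative correlation with visible scatter. People with low phosphene thresholds will tend to have the highest imagery scores, while those with high thresholds will lie nearer 50%.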